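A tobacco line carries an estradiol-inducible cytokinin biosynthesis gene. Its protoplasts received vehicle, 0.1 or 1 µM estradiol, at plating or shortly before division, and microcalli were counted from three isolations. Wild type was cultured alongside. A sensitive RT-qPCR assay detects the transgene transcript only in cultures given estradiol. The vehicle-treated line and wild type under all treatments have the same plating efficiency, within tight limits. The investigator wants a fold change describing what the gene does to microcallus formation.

The usual estimate is induced efficiency divided by vehicle efficiency within the line. Its flaw is that it cancels any effect the construct has without inducer, which matters when a dose-sensitive gene leaks enough to alter growth. Writing out how the counts arise shows whether that applies here.

1. Let p be the probability that a wild-type protoplast forms a microcallus. A well containing N cells then has an expected count of N × p.

2. Let K be the factor contributed by the uninduced construct. A transgenic vehicle well has an expected count of N × p × K.

3. Let T be the construct's total effect at a given dose and time, and let S be the effect of estradiol itself. An induced well has an expected count of N × p × T × S.

4. Divide each count by the cells plated and take induced over vehicle. The result is R = T × S/K. A helpful leak would make K exceed one and pull R below T, requiring wild type as the reference at every dose.

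5. Apply the observations. The transcript is undetectable without estradiol, and the uninduced line plates like wild type, so K is effectively one. Wild type does not respond to estradiol, so S is also one. Hence R = T, and the usual estimate is the right one.

6. For each isolation, average any subsamples within wells and calculate R for each dose, using the vehicle well from the same addition time. Keep the two times separate, since responsiveness can change as division approaches.

7. For each condition, take the natural logarithms of the three ratios and find their mean m and standard deviation s. Report exp(m) as the fold change, with a 95% interval of exp(m ± 4.30 × s/√3).

8. Test each mean against zero using a t test with two degrees of freedom, and apply Holm correction across the four conditions. A ratio reliably above one shows that induction promotes microcallus formation in this line.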